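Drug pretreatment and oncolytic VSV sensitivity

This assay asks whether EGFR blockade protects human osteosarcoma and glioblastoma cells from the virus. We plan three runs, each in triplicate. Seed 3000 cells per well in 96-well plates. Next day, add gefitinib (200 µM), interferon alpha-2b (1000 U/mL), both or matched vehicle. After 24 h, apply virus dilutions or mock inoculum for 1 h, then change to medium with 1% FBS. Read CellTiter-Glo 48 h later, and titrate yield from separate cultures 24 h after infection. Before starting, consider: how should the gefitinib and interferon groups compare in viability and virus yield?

Expect both gefitinib groups to have very low viability, even without virus, and low virus yield because few healthy cells remain. Interferon alone should preserve viability and reduce yield relative to vehicle in lines that respond to it. The combination will probably resemble gefitinib alone. As written, the assay cannot show whether EGFR blockade protects.

The problem is the dose. Gefitinib inhibits EGFR in cells at roughly 0.1–1 µM, while off-target toxicity commonly appears in the tens of micromolar. At 200 µM it is also likely to precipitate in medium. A 24 h exposure should kill or badly injure much of the culture before infection, and removing the drug will not reverse that. CellTiter-Glo measures ATP, so it cannot distinguish drug injury from viral killing, and VSV needs metabolically active cells to replicate. A fall in titre would therefore look antiviral whether or not EGFR was involved.

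The mock wells will reveal the toxicity, but normalising to them will not rescue the comparison. Dividing one near-background signal by another can even give apparent complete protection.

Before the three runs, titrate gefitinib from about 0.1 to 10 µM on uninfected cells, using the same schedule and matched DMSO. Choose a dose that suppresses EGF-stimulated EGFR phosphorylation while keeping viability near that of vehicle. Then express infected viability relative to each treatment's own mock, and report yield alongside the cell count at infection.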